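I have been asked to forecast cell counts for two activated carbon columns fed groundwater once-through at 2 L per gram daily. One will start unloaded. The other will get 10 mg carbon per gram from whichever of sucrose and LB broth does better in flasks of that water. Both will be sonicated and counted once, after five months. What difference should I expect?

My first thought is that a fixed volume is standing in for a running supply. Cells that use up a supporting nutrient make good fuel look bad. Sucrose in a flask probably runs short of nitrogen and phosphorus, so LB wins, although flowing water can supply enough for sucrose to give several times more biofilm.

That may well happen here. To change my forecast, though, the advantage would have to last until sampling. It peaks near day eight, and by about two months both counts and community resemble those on unloaded carbon. Our only sample comes three months after that.

I will run the flask screen as planned, load its winner and extract both columns identically. I expect similar counts per dry gram, whichever preload we use.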